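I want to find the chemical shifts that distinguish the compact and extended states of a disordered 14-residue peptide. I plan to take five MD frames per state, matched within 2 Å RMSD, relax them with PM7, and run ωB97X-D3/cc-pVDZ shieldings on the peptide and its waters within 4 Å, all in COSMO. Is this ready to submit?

The choice of functional is the usual concern, but you use the same one for both states, so its bias should largely cancel. Look instead at what is frozen in your frames yet moves quickly in reality. When a few samples each catch a fluctuating environment at a different instant, they acquire scatter that no subtraction removes.

Here that environment is the water shell. It can broaden each state's shifts until most distinctions vanish, and you would discard useful nuclei.

Delete the waters after relaxation and use COSMO alone (ε = 78.4). Amide proton shifts will come out too low, but a shared offset cancels. For each nucleus, divide the gap between state means by the pooled standard deviation, and keep those above 3.29. Score them all, since atom type is a poor guide, and run UCBShift-X first, since cheap predictors can separate states at least as well as DFT. Results differ between labs, so calculate a few residues with and without waters and compare the scatter before submitting the rest.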